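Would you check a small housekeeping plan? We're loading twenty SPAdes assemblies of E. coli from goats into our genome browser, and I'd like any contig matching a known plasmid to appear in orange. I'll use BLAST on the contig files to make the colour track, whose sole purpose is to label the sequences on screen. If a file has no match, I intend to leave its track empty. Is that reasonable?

Yes, your plan does the job. SPAdes can leave an entire E. coli plasmid out of an assembly despite sufficient reads, which matters when an empty search is used to declare that an isolate lacks it. Your track only labels the contigs being displayed, and you are searching those very contigs. A sequence outside the file has nothing on screen to colour. Run BLAST, convert the matching coordinates into orange features, and leave the track empty for files without a match.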